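Adding together parts that respond differently can erase a strong effect. In bacteria monitored by heat output, an additive can shift maximal growth rate and apparent nutrient affinity in opposing ways, so that the observed initial rate looks untouched.

On fluorescent gelatin, cells digest spots beneath themselves and, probably through secreted vesicles, farther off. A big change in the distant spots looks smaller once the less responsive local ones are counted in with them.

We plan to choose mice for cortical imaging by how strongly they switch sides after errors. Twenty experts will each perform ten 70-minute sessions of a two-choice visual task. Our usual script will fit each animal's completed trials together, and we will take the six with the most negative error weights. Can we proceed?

Each score may span several behavioural states, whose contributions can dilute or offset one another.

- Engaged switching is the signal, like the distant spots.
- Disengaged choosing of one side opposes it, as affinity can oppose maximal rate.
- The ranking inherits the blend.

Disengagement supplies enough errors to reverse a weight's sign, so you could reject your strongest switchers as repeaters.

Before selecting, make a latent-state model (GLM-HMM) the primary analysis. Compare one to four states on held-out sessions, assign trials above 0.8 posterior probability, and rank on engaged weights, with error counts alongside. Check each candidate's engaged trials for positive error weights that persist over seven lags and repetition that climbs with consecutive errors, since either suggests that disengaged trials remain.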